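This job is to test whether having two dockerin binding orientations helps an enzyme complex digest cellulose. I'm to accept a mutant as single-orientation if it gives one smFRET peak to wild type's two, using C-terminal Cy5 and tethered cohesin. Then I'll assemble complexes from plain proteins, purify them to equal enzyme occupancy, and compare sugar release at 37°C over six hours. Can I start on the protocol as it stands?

The usual objection would be that the mutant loads less enzyme, but matching occupancy deals with that.

I'm less comfortable that the mutation is certified with an attachment and then used without it. An added group can alter contacts, and its effect may become decisive only in an already altered protein. I recall a yeast cell-cycle mutant that eases defects in completing mitosis, yet reportedly aggravates them when tagged. The mechanism is unknown, but the gap in the controls is like mine.

Cy5, even at the terminus, can destabilise one orientation, leaving it visible in wild type but undetectable in a mildly affected mutant. Without Cy5, it could remain the predominant form. I'd be comparing two similar mixtures, finding similar digestion, and announcing that dual binding is useless.

I'll hold the digestions until I've examined the mutant itself, labelled and unlabelled, with wild type alongside, by an independent method: single-molecule pulling, provided that the orientations differ mechanically. I'll assign orientations from entire traces and vary contact time, since my complexes will sit for hours. Until then, the targeted fraction could lie anywhere from nearly zero to nearly wild type. The mutant qualifies only if that orientation is also missing without Cy5.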